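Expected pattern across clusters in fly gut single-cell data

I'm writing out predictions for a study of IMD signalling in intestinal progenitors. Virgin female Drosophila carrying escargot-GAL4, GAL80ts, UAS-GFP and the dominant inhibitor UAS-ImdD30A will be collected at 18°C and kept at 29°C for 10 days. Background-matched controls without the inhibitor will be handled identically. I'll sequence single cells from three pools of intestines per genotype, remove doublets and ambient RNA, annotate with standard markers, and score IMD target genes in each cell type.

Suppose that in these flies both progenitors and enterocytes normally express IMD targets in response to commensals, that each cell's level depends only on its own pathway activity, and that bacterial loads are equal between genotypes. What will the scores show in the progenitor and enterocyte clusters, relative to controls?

Your inhibitor is first made when the shift to 29°C releases GAL4 in stem cells and enteroblasts. Some will pass into enterocytes as enteroblasts differentiate, so it could lower their scores too. However, escargot switches off during differentiation, and the inherited RNA and protein are degraded and diluted as the cell grows. Nothing in your system locks expression on in descendants. To shift the whole cluster appreciably, a substantial share of enterocytes would need to retain an inhibitory dose. In unchallenged virgin females after ten days, many will predate induction, and only the newest should carry much inhibitor.

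The target transcripts then pass through dissociation and capture. Enterocyte RNA could leak into progenitor droplets and mask the decrease, but your ambient RNA and doublet removal should leave too little to erase it. At annotation, a few transitional cells may be counted as enterocytes, with little effect on that cluster's average.

You should therefore see lower IMD target scores in progenitors and essentially unchanged scores in mature enterocytes, perhaps with a slight dip in newly differentiated ones. With equal bacterial loads and cell-autonomous responses, mature enterocytes keep both their stimulus and their working pathway.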